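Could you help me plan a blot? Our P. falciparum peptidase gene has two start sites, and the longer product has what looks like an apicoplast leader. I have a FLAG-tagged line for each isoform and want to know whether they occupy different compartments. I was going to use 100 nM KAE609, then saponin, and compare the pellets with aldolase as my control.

Give both lines 0, 100 nM and 1 µM for 2 h, and compare the isoforms at 1 µM. Your short form could look organellar at 100 nM, because that dose can clear aldolase yet only partly releases a known cytosolic enzyme. The higher dose releases that enzyme fully while apicoplast signals stay strong. Use synchronized 30–34 h trophozoites, normal-sodium medium and validated saponin, revisiting stage and saponin before dose if aldolase persists. Treat an isoform that clears at 1 µM as behaving cytosolically, and image any that stays alongside an apicoplast marker.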